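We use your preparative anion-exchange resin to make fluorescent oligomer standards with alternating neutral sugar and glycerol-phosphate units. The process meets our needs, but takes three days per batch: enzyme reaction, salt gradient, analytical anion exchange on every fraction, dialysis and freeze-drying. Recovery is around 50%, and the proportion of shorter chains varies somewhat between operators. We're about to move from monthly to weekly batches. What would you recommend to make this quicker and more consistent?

I'd keep the separation and cut the work after it, starting with dialysis. It is slow and a likely source of both loss and variation, because short chains escape through the membrane. Desalt on G-25 instead, or G-10 for the shortest oligomers, loading no more than about 20% of the bed volume. A C18 cartridge is a good alternative if your dye retains the chains, and it leaves less liquid to dry.

Next, fix the load, gradient and fraction size, and pool by written conductivity windows established from previous batches. Analyse only the boundary fractions and final pool. Check those windows once on 25% PAGE, because a neutral sugar such as galactose can cancel the retention added by glycerol-phosphate, hiding several short lengths in one peak. If that happens with your sugar and resin, check each final pool by gel too.

Standardise enzyme activity, donor-to-acceptor ratio, time and quench, since these set the chain distribution. Comparing crude reactions between operators on the same gel will show whether the variation starts there or during cleanup.

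If drying or desalting remains limiting, a volatile ammonium bicarbonate gradient can allow direct freeze-drying, though you would need to re-establish the windows and may need a second drying cycle.

Split one batch between the old and new routes, measuring dye recovery and chain profile at each stage. About two days is a reasonable target.

Before going weekly, consider making one larger monthly batch and freezing single-use aliquots away from light. If column capacity and stability allow, that saves the most labour and gives everyone the same lot.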